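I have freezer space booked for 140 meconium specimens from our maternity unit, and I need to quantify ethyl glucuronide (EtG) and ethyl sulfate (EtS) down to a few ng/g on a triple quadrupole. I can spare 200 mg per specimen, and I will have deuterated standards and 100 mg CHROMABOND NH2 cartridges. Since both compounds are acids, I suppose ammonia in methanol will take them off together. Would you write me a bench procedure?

Take them off separately, with an impurity wash in between. Ammonia in methanol gives almost full recovery from clean solutions, but your specimens would show large LC-MS/MS interferences. Methanol with 5% formic acid likewise releases impurities with EtG. Steps 5 to 7 below matter most. Mix all solutions fresh, by volume.

1. Add the deuterated standards to 200 mg meconium and homogenize in 0.5 mL methanol. Extract the lipids with 1 mL hexane, centrifuge, and save the hexane. Mix 1 mL acetonitrile into what remains and centrifuge again.
2. Wet the cartridge with 1 mL hexane, load the saved extract, and take off the fatty acid ethyl esters with 1 mL dichloromethane. Keep this step even though you are not reporting them.
3. Run through 1 mL methanol followed by 1 mL of 1% formic acid in water.
4. Apply the acetonitrile/methanol supernatant, follow with 1 mL methanol, and pull vacuum for 3 minutes.
5. Collect EtS using 1 mL of 25% ammonium hydroxide stock mixed 5:95 with acetonitrile. In hands-on experience, EtG and the impurities stay on the sorbent.
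6. Clear the impurities with 1 mL of 1% formic acid in methanol and then 1 mL methanol. Throw both away and dry for another 3 minutes.
7. Change vials and collect EtG using 1 mL of 3% formic acid in methanol.
8. Blow each fraction down on its own under nitrogen at 50 °C. Pooling them wet makes ammonium formate, which may cost you signal. Take up both residues in a single 100 µL portion of 0.1% aqueous formic acid.

You can expect recoveries around 90% or higher and quantification limits of a few ng/g or below, which meets your target. Matrix effects can nevertheless be greater than 20%, so prepare your calibrators in blank meconium and take them through all eight steps with the specimens.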